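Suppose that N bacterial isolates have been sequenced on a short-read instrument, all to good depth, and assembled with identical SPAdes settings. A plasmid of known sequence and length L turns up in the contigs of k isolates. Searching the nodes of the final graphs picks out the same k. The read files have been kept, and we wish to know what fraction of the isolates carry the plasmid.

Follow the plasmid from cell to search result. It must survive culture, extraction and library preparation to enter the reads. The assembler builds a graph from those reads, simplifies it, and spells contigs out of what remains. For a true carrier, therefore:

P(found in assembly) = P(in reads) × P(retained by assembly, given that it is in the reads).

Taking k/N as prevalence assumes that both factors equal one. The second can be smaller even at good depth, because assembly can discard a whole, reconstructable plasmid. Cleaning of sequence with unusual coverage is a plausible cause, though unproven. Since contigs derive from the simplified graph, the two will agree about any plasmid already discarded. Thus k/N is only a minimum, and the other N − k isolates must be examined upstream of assembly, in their reads.

The test follows from what a carrier's reads should look like.

1. Chromosomes and plasmids can share sequence, so map trimmed reads to the plasmid and the isolate's assembly together, exposing ambiguous matches.
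2. A resident plasmid yields reads along its length, so compute breadth = covered plasmid bases / L. Require a value near one, which shared mobile elements alone will not usually provide.
3. Read numbers reflect abundance, so compute relative depth = median plasmid depth / median chromosomal depth. Call presence when high breadth accompanies carrier-like depth. Very low values could mean contamination or rare carrier cells.
4. This reasoning supplies no tested thresholds, so calibrate both quantities on confirmed carriers and negative controls.
5. Different processing may retain the plasmid, so reassemble with plasmidSPAdes and search again. It relies on coverage differing from the chromosome's, so failure cannot establish absence.
6. Where doubt remains, run PCR on the sequenced extract.

With m additional carriers, the estimate becomes (k + m)/N. Adequately sequenced isolates lacking plasmid-specific coverage are "not detected in the reads", because the first factor remains untested.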